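Repeats cannot measure uncertainty arising from a choice that they all share.

**Vesicle fusion.** Two populations of membrane bubbles carry different fluorescent probes that report merging. Swapping the labels can turn a strong signal weak, possibly because dyes transfer without fusion or some vesicles fuse repeatedly. Ordinary replicates miss this.

**Brain mapping.** The artificial network layer that best resembles an auditory region stays consistent across listeners. Yet it changes between metrics, because only one of them reweights the network's features before making the comparison.

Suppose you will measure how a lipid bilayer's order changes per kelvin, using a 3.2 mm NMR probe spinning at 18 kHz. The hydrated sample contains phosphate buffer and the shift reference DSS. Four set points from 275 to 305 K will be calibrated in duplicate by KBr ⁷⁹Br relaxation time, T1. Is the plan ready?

| Case | Repeated | Never varied | At risk |
|---|---|---|---|
| Vesicles | Reactions | Labelling | Fusion extent |
| Brain | Listeners | Metric | Best layer |
| Bilayer | Calibrations | Thermometer | Slope |

The plan needs another thermometer. The cases share a logic, but the size and direction here must be learned separately. Near room temperature, T1 can differ from KBr's shift thermometer by about 10 K and overstate spans by half, even when it follows the set points. That would flatten your slope by a third. The cause is unknown and reports are mixed, so treat it as a possibility in this probe.

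**What to do:** Measure both KBr observables at the working spinning rate and flows. Then read your sample's water shift against DSS, δ in ppm, using T ≈ 96.9(7.83 − δ) in kelvin. Adopt that scale if another method confirms its span within 1–2 K.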